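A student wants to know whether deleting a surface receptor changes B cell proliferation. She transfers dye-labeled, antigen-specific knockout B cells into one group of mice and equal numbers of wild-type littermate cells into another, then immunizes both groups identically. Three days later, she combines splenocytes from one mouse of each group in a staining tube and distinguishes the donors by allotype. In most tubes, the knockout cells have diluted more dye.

**1. When can wild-type cells be a misleading baseline for division?**

They can mislead when they share a host with knockout cells and compete for something scarce, such as T cell help. A stronger competitor may slow its neighbors, so much of an apparent knockout gain can be a wild-type loss. Each population must then be compared with its counterpart in parallel wild-type:wild-type mixes.

**2. Could that have happened here?**

No. The two donor populations divided in different animals and first met in the staining tube, after the response being measured had taken place. Although they appear on the same flow plot, the knockout cells had no opportunity to take help from the wild-type donors. She needs no additional control mixes.

**3. How should she analyze the data?**

She should calculate the highly divided fraction of donor cells in each recipient, then estimate the knockout mean minus the wild-type mean with a confidence interval. Mice are the replicates, and repeat experiments are blocks. An interval wholly above zero supports the ordinary reading that the deletion increases division under these conditions.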